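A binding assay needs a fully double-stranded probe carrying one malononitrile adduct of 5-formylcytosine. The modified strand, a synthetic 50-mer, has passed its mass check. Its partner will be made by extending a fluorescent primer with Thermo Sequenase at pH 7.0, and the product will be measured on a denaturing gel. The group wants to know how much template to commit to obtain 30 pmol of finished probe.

The amount depends on how many primers get past the adduct, so derive the nucleotide mix first.

Although the adduct is known for reading as T, this enzyme inserts either A or G opposite it, and pauses after A. Each insertion rate is proportional to efficiency times concentration. Borrowing the roughly 1.7-fold preference for A of the related KlenTaq gives:

Fraction receiving A ≈ 1.7[dATP]/(1.7[dATP] + [dGTP]).

Equal concentrations send about 60% of strands down the route prone to pausing. Fourfold excess dATP raises that to about 85%, whereas fourfold excess dGTP lowers it to 30%.

Therefore use 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. Incubate 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL at 60 °C for two hours.

The formula estimates insertion only, so measure the fraction of primer reaching full length, F. You need 30/(3F) reactions, or 40/F pmol template, before purification losses. Most probes will carry G opposite the adduct, so confirm that this suits the binding assay.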